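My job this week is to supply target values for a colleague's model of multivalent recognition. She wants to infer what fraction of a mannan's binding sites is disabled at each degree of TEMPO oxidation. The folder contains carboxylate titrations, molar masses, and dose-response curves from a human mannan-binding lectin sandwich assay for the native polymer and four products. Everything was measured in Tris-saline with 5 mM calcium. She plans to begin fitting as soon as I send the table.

Carboxylated mannan's shortfall with this lectin can shrink partway at 30 mM calcium and above, although 5 mM already dwarfs the carboxylate concentration. Her model could therefore count a buffer effect as disabled sites. Before sending anything, I need all five polymers retitrated with 5, 30 and 100 mM calcium throughout. I'll tabulate oxidized-to-native concentration ratios at equal background-corrected signal, below saturation, and mark where they plateau, adding levels if necessary. Those plateau values isolate the loss calcium cannot undo. Even they combine capture and detection, so I'll warn her that they aren't site counts.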